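This entry covers continuous optogenetic inhibition of ventral tegmental area (VTA) GABA cell bodies in awake mice for up to half an hour.

Archaerhodopsin (eArch3.0) is a common choice, but in restrained mice its effect, judged by downstream nucleus accumbens oscillations, wanes over one minute of light. A long session could therefore underestimate these neurons' role. The effect of halorhodopsin (eNpHR3.0) lasts 30 minutes and is enough to change later behavior, though that need not mean complete silencing.

The cause is unknown. Cells and circuits may respond differently to prolonged proton and chloride pumping, or the difference may come from expression level, wavelength or light schedule. The oscillation might also recover while the neurons stay inhibited.

Use eNpHR3.0 for sustained inhibition. One way is to inject a Cre-dependent AAV5 vector bilaterally into Vgat-Cre mice at 0.5 µL per site (−3.4 mm AP and ±0.5 mm ML from bregma, 4.5 mm below the brain surface). Implant 200 µm, 0.22 NA fibers about four weeks later. After recovery, deliver continuous 532 or 561 nm light at 10 mW, finishing experiments six to eight weeks after injection. Give fluorophore-only controls the same light.

Results differ between labs, so check persistence at your own power and duration. Record light-responsive units in a few mice, comparing early, late and post-light firing with light-off firing in the same behavioral state. If suppression fades or firing rebounds, shorten the illumination or validate another inhibitor.

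One way to identify responsive units is to give one-second pulses separated by ten seconds, accepting units whose firing decrease exceeds 95% of the differences from 30,000 shuffles of light-on and light-off bins. This shows responsiveness only. To follow persistence, you can express each time bin of prolonged illumination as a percentage of light-off activity and compare it with 100% using Bonferroni-corrected one-sample t tests. Use a downstream signal only in a state where it depends on these neurons: inhibiting them reduces accumbens power near 4 Hz during restraint, but not in a familiar environment.

The opsin difference applies to these cell bodies in restrained mice at 10 mW. For freely moving mice, other powers, other cell types, terminals or longer sessions, analyze early and late effects separately anyway, and record firing before replacing an established opsin.

eArch3.0 remains suitable for identifying these cells and inhibiting them for seconds. For inhibition lasting one to 30 minutes, default to eNpHR3.0 and confirm that suppression holds.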